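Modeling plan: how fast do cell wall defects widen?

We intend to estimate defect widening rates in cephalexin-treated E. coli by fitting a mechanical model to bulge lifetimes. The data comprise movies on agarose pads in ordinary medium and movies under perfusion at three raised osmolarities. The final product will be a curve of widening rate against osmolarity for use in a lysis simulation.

Before fitting, we will replace the pad baseline with ordinary medium perfused under matching device, flow, drug and switching conditions. Mild flow can detach bulges, leaving them intact without further growth, and the model would misread that persistence as slow widening. We will rescore the movies for gaps or independent bulge motion and model detachment as an outcome competing with rupture. Only time spent attached will inform widening rates. How much delay detachment explains is not established, so we will report detached fractions and check how including those bulges' full lifetimes shifts the curve.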